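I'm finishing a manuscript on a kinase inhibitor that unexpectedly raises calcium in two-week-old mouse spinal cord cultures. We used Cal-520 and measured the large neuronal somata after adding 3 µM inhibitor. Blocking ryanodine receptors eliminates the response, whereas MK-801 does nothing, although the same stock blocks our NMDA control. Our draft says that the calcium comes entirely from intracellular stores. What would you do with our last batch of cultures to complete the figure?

The usual finish is to repeat the somatic recordings, but more replicates would preserve the same gap. Store release can dominate a soma while considerable NMDA receptor influx goes undetected, probably out in the dendrites.

Split the batch between imaging and uptake. In both, test vehicle and perhaps 1, 3, and 10 µM inhibitor under four conditions: unblocked, MK-801, store blockade, and their combination.

For imaging, define somatic, neurite, and whole-field cellular masks before addition, and verify NMDA responses in all three. Compare background-corrected ΔF/F₀ at about one and five minutes. Plot neurites on their own, because your large somata could swamp the average.

Give uptake priority if cells run short, since neurite imaging is not a proven replacement. Apply ⁴⁵Ca alongside the inhibitor for ten minutes, rinse with ice-cold calcium-free buffer containing 2 mM EGTA, lyse, and count. Subtract the matching vehicle or blocker-only value from every condition.

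Should MK-801 reduce that evoked uptake, replace "entirely" with a store-dependent somatic rise accompanied by NMDA receptor-dependent influx.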